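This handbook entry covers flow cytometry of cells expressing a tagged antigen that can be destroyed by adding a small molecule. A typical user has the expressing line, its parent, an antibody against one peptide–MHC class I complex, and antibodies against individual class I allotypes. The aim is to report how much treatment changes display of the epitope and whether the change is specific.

1. Allow the presenting allotype's total to rise. Peptides can limit surface class I, so degrading an abundant, stable antigen with a strong epitope can add complexes. Evidence for this is narrow, and scarce antigens, weak binders or saturating supply may leave totals flat.
2. Treat expressing, parental and untagged-antigen cells with degrader or vehicle. Untagged antigen should not respond.
3. Sample from 30 minutes to 24 hours, because presentation can peak near two hours and then fade.
4. Measure antigen, specific complex, presenting allotype and a non-binding allotype, which provides the specificity control.
5. Subtract stained antigen-free background from the specific signal, then calculate the degrader-dependent percentage as 100 × (1 − untreated/treated).
6. Report totals separately. Dividing by the presenting allotype shrinks induction by that total's own fold increase.
7. Interpret the controls together. A rise confined to the presenting allotype in cells with degradable antigen supports increased peptide supply. A parental rise indicates an antigen-independent drug effect. If both allotypes rise only in expressing cells, consider additional epitopes or consequences of target loss.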